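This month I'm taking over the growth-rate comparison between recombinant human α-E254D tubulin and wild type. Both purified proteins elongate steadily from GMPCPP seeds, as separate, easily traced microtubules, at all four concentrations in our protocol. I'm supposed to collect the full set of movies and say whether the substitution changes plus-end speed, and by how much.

Is there any reason to depart from a matched comparison? There would be if the mutant gave no usable seeded growth where wild type grows, as can happen with active tubulins that favor assembly. Then I would dilute the pure protein in search of its own range, and consider blending it with wild type if none turned up.

But E254D gives traceable extensions at the same four concentrations as wild type. I already have the overlap that a search would be looking for, and adding wild type to it would only replace a measurement of the mutant with a measurement of a mixture.

What the job needs is ordinary consistency. I'll use the same buffer, temperature and seed batch, determine both protein concentrations the same way, and alternate the samples within each session. I'll take plus-end rates from kymographs and repeat on separate days to estimate the uncertainty.

I'm going ahead with both proteins pure, side by side, and comparing their rates at each of the four concentrations.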